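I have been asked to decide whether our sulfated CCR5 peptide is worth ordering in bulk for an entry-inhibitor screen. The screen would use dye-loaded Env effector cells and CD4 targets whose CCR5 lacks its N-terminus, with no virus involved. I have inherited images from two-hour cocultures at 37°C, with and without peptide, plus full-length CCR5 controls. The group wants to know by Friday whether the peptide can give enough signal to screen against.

I can't reject the peptide on these images, which could understate the attainable signal severalfold. Engaging truncated CCR5 appears to take hours and to need bound peptide, while Env probably decays at 37°C. So I'll add 200 μM peptide at mixing, hold two hours at the warmest temperature preventing fusion, about 27°C, then give two hours at 37°C without washing. Adding peptide late would waste the hold, and intact CCR5's 18°C is too cold. The timing evidence covers one Env, so I'll run direct-coculture wells alongside before deciding on the order.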